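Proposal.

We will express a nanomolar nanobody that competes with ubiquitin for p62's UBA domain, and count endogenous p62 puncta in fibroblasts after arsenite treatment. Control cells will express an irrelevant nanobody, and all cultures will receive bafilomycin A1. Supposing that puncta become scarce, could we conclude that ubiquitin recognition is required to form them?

Review. Faster lysosomal clearance is the obvious alternative, but bafilomycin largely deals with that.

My concern is the use of a binder to switch off one domain of a self-assembling protein. Its effects need not stay within that domain, and assembly itself can be lost. Fewer puncta could thus reflect blocked ubiquitin binding, broken oligomers or both, and you would credit everything to the first.

At least one ubiquitin-competitive UBA nanobody disrupts p62 oligomers even though PB1 is intact, by an unknown mechanism. Please test yours on purified p62 without ubiquitin. Titrate it to an excess over subunits, and collect the whole size-exclusion profile, with untreated wild type and K7A/D69A as references. Full-length p62 moving later, towards the mutant, would indicate disassembly, which should be confirmed by counting large particles in negative stain. If that happens, the puncta cannot isolate the role of ubiquitin recognition, and you will need a blocker shown to preserve oligomers.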